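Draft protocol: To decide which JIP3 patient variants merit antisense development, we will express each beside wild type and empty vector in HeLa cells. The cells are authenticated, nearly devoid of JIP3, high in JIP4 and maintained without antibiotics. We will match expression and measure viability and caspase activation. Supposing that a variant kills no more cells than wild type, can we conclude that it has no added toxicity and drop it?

Comments: This ranking relies on a harmless benchmark, yet the host carries a second protein with much the same role. Under those circumstances the benchmark itself can be lethal, probably from too much of the shared activity, and matching it says little.

In HeLa, JIP4 makes added wild-type JIP3 toxic enough to hide the gain of function of R578C. Other variants may be hidden likewise, though that is untested. Your rule could discard the very candidates you want, so drop none on a tie with JIP4 present. Revise as follows.

1. Plate at about 70% confluence, and next day give 7.5 nM control or JIP4 siRNA.
2. After 24 hours, transfect both groups with vector, wild type or variant at 1 µg/mL, including R578C as a positive control.
3. Leave overnight, allow 24 hours of recovery, and assay. Confirm depletion, matched expression and healthy vector cells.
4. Normalise to vector with the same siRNA, and test the construct-by-siRNA interaction across independent experiments.
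5. Advance variants that remain toxic when wild type no longer is, and confirm them in patient cells.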